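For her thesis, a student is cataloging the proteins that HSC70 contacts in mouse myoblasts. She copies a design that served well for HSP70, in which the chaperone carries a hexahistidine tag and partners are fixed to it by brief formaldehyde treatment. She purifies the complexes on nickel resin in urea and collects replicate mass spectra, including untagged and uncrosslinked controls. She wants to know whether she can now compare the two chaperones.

**Question 1. When can a capture design that suits HSP70 leave HSC70 with almost no partners?**

This happens when capture relies on wild-type ubiquitin fused to the bait. Its lysine 48 is thought to seed chains that lead to destruction of the bait and attached proteins, although that mechanism remains unconfirmed. In such experiments, every bait should be made with K48R ubiquitin.

**Question 2. Does her experiment need that change?**

It does not. Her capture is also covalent and her purification denaturing, but formaldehyde makes the links, and the bait carries just a histidine tag. Without a fused ubiquitin, the cause is absent. The cells' own ubiquitin is no reason to redesign anything.

**Question 3. What should she do next?**

She should analyze the data she has. For each chaperone, she tests enrichment over crosslinked untagged cells at a 5% false discovery rate, and uses the uncrosslinked samples to see which hits depend on crosslinking. She then normalizes to recovered bait and compares the chaperones directly, remembering that formaldehyde also captures indirect partners.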